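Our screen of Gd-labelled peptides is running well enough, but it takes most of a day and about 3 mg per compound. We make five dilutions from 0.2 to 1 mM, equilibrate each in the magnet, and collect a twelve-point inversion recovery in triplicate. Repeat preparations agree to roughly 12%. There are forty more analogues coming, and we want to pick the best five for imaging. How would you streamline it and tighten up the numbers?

I'd screen each compound at one concentration, measure the gadolinium in that sample, and save full curves for the finalists. Your 12% probably comes mostly from preparation, since T1 should repeat to 1 or 2% and weighed peptides contain variable water and counterion. Confirm that by reinserting one tube five times and running ICP on a few existing repeat preparations.

Make two independent samples at about 0.2 mM, using the smallest validated volume. At 300 µL each, a 2 kDa peptide needs about 0.25 mg in total. Acid-digest an aliquot of each for ICP, then calculate r1 as (1/T1 minus the buffer rate)/[Gd]. Agreement within 5% is a reasonable target. Check for free gadolinium with xylenol orange, because it can create false winners. Without routine ICP, use the bulk magnetic susceptibility NMR method on the stocks.

Equilibrate the tubes together in a 37 °C block beside the instrument, leaving only a minute or two for each in the magnet. Collect one inversion recovery with eight logarithmically spaced delays, a recycle delay of five T1 and a three-parameter fit. Include buffer and a sealed gadoterate standard in each batch, and repeat pairs that differ by more than 5%. Try this on three previously measured compounds first. All forty should then take two or three days, plus ICP.

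Take the best eight to ten forward, including any within error of the cutoff. Some peptides, even short hydrophilic ones, may self-associate, which slows tumbling and inflates r1 while a narrow series still looks linear. So dilute each finalist serially from about 2 to 0.02 mM, solubility permitting, and calculate r1 for every tube, replicating the blank and the lowest point. If r1 changes with concentration, rank on the value nearest the expected imaging level. Choose the final five in serum at your imaging field, because protein binding and field strength can reorder them, and break ties on solubility and target affinity.

If you have scanner time, a T1 map of all the tubes together is a good alternative first screen, provided you control the temperature.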